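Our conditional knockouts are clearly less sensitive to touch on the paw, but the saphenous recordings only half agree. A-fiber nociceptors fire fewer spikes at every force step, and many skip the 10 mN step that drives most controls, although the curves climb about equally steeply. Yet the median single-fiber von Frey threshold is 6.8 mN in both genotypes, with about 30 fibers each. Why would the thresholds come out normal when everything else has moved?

My best bet is that the von Frey filaments are too coarse to show the shift. Neighboring filaments are typically about 4, 6.8 and 10 mN or more, and thresholds get rounded up, so a 50% rise can still read 6.8. Your parallel curves and failures at 10 mN suggest that threshold really has risen.

1. Compare the cumulative fraction of fibers responding at each filament, which can reveal what medians hide.
2. Measure force at the first spike during a feedback-controlled ramp, starting with 0 to 100 mN over 10 seconds. Ramps are probably more sensitive, but check by using both methods on the same fibers. Your existing step onsets may serve if they rise slowly enough.
3. If ramp thresholds also match, with a confidence interval excluding a meaningful shift, suspect weaker sustained firing, since a brisk poke with a fine filament needs only one spike. Analyze onset and hold separately.

Tip sizes differ, so filament and probe forces aren't interchangeable.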